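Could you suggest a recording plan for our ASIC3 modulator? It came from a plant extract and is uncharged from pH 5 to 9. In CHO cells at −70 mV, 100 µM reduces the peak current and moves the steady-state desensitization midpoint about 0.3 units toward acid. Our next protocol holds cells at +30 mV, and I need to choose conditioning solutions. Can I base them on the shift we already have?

The usual approach is to carry the measured shift over to the new voltage, and its weakness is that a charged pore blocker may leave its site on depolarization. That is the likely reason amiloride loses most of its ASIC3 desensitization shift at positive potentials while still slowing current decay. Your compound is neutral throughout the working range, so the field has no net charge to push out. Go ahead with 0.3 units as your planning value.

Prepare conditioning solutions that span the control midpoint and a point 0.3 units below it, extending to both plateaus. Start each sweep at pH 8, condition for 20 seconds with compound or vehicle, and test at pH 6. Confirm that longer conditioning gives the same response, and keep calcium and the pipette solution unchanged.

Fit the normalized peaks to 1/[1 + 10^(n(pH50 − pH))] with a free slope, and subtract the compound midpoint from the vehicle midpoint. Those recordings will supply the value you report at +30 mV, so you need no preliminary voltage survey.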